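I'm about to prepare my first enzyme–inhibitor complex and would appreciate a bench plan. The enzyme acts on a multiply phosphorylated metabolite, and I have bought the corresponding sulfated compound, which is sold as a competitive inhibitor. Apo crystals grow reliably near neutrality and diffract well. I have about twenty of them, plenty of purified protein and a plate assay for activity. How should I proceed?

Choose your soaking pH from inhibition measurements before you touch a crystal. Spiking the growth drop can give an empty site, since a shift of two to three pH units can cost a highly charged analogue some hundredfold in potency.

1. Keeping substrate constant, titrate the inhibitor at several pH values, starting at the growth pH and going well beyond the activity optimum.
2. Using each pH's Km, calculate Ki = IC50/(1 + [S]/Km). At inhibitor concentration [L], expect occupancy no better than roughly [L]/([L] + Ki).
3. Soak for 10–25 minutes in fresh, heavily buffered stabilizing solution, nearly saturated with inhibitor, wherever inhibition is strongest and crystals survive.
4. Carry that pH, buffer and inhibitor level into the cryoprotectant. Step the pH gradually if diffraction worsens.
5. Confirm that omit density shows the full compound, and rethink pH first if it doesn't.

Experience with this approach is limited, so trust your titrations. If they show tight binding under growth conditions, you can skip the pH change.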